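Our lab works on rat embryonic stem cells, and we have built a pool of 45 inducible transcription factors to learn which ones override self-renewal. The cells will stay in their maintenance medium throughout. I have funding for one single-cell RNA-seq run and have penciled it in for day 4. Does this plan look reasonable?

Provisionally move the run to 24 hours. In mouse ES cells in serum/LIF, potent factors alter expression within a day, and their cells then become scarce through slower division and death. Day 4 could therefore hide your best factors.

That timing is not established for rat cells or your medium, so calibrate it first. Induce a few likely strong and weak factors separately, and measure markers, cell numbers, and death at 12, 24, 48, and 72 hours. Book sequencing for the earliest time that gives a clear response.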